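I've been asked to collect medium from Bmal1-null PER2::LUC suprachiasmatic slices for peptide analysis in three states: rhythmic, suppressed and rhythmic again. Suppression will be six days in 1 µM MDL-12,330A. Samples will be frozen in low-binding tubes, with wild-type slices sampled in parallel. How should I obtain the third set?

That last label assumes that ending a treatment restores the earlier state. A system with a part missing needn't bounce back just because an intact one does. If I take my timing from the wild types, I could fill the "rhythmic again" tubes from arrhythmic mutants, and then dismiss peptides that really do track rhythmicity.

With this inhibitor, wild types recover straight away, but nulls mostly restart only after a second medium change. I can't explain that, and the best spacing isn't established.

I'll transfer all inserts into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, record for three to seven days, and transfer again. After another week of recording, I'll collect only from slices with repeated peaks resembling their baseline, matching the collection time in medium across all three states.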